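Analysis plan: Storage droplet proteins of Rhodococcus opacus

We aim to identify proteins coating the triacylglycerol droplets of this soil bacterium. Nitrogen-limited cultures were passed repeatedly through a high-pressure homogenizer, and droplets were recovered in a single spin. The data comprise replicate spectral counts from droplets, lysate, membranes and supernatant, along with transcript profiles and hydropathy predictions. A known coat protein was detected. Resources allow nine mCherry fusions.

Conventional selection requires enrichment benchmarked to a coat marker, but crude droplets can leave a true coat protein unenriched against every control. We will therefore derive no cutoff from the marker, and will accept material with intact droplets and high marker abundance.

Each protein's count/length will be expressed as a fraction of the sample total and averaged. The highest reproducible scorers, excluding obvious contaminants, will receive most fusions, including a few without enrichment. Induction and hydropathy will not overrule this ranking. Because it is borrowed from sparse algal evidence, we will check it by lipid co-staining.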